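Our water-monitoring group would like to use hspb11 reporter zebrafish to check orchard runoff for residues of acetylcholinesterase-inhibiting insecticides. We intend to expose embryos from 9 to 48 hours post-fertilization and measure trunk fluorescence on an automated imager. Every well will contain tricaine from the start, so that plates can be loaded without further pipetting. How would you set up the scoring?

Leave tricaine out of the exposure and add it just before imaging. These insecticides appear to induce the reporter by overexciting muscle, and anesthesia blocks that response, so contaminated water could score as clean.

Using 20–30 embryos per group, divide mean sample fluorescence by the clean-water mean. Flag ratios beyond control variability, for example above 1.5. Run a separate sample and control pair in tricaine, where activity-dependent induction should disappear. Validate performance in runoff with a known positive control, and remember that pollutants that impair movement without overexciting muscle can be missed.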